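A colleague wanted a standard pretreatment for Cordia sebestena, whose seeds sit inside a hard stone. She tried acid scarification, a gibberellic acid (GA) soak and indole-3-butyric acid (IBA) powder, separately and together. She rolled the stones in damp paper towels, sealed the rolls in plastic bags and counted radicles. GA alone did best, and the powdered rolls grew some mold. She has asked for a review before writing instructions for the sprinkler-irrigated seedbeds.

Most people would prescribe the GA soak and delete the other steps. That is premature, because a sealed roll holds chemicals and moisture against the stone just as a closed dish does. Sprinklers may leach GA away before it penetrates an intact endocarp, and powder that molds in a bag may be harmless in soil that dries. GA alone could then do no better than untreated seed, while the rejected combination wins.

She should first sow about 70 stones per treatment in the actual beds, with normal irrigation. The groups should be untreated, acid, GA, IBA, acid plus GA, and all three. After calibrating acid time for this species, she should scarify, neutralize, wash and dry, then soak in GA, drain and dry, and dust with IBA last. She should count for at least two months and compare live seedlings per stone sown with a binomial model.

Evidence for such reversals is narrow and the explanation is unproven, so the combination is not certain to win. Her instructions should follow whatever succeeds in the beds.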